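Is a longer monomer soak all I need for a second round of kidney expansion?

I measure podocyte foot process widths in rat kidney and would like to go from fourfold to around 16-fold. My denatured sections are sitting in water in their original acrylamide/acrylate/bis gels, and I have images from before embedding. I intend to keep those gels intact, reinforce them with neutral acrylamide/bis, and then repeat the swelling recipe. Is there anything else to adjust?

Best answer: Keeping the original bis gel intact is the detail that matters. It contains cross-linker molecules with one vinyl end still unreacted, and the next gel can attach there. Networks joined this way should rearrange less freely, so foot processes may enlarge unevenly. Longer soaks and rinses leave those attachment points in place.

Use them up by incubating the gel in pure water with 0.2% ammonium persulfate and 0.2% TEMED, with no monomer, for 2.5 hours at 37 °C on a gentle shaker. Follow with half an hour in water at 37 °C and half an hour at room temperature, or residual initiator may gel the next mixture prematurely. Label if needed, re-expand and cast your neutral gel. Then repeat the incubation and washes before the last casting, because the reinforcement leaves vinyl ends too. Verify that your stain survives.

Evidence for the size of the improvement is limited. Compare treated and untreated neighboring sections against their starting images for scale, local deformation and intact foot processes.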